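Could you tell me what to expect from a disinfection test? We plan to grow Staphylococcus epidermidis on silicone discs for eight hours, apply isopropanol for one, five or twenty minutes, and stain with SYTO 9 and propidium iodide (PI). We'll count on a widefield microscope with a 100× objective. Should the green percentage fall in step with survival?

Your assay treats failure to take up a dye as proof of a barrier. But staining also fails when stress leaves less for the dye to bind. Fungal spores that stain weakly with a wall dye are often assumed to be sheltered inside airway cells, yet spores outside can be dim too, probably because arrested germination leaves less stainable wall.

PI needs nucleic acids, which your longest exposures might let escape. I would expect green to decline, but it could level off well above true survival, suggesting tolerance that isn't there.

In ethanol-treated S. aureus, apparently empty cells can keep a SYTO 9 rim that PI doesn't displace, and look live in widefield images. Reports are mixed, and for your species and alcohol this is only a suspicion. Check green cells from each exposure by structured illumination microscopy, scoring hollow ones as damaged, and plate parallel discs. Meanwhile, provided there is little extracellular PI, report green as maximum survival and red as minimum damage.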